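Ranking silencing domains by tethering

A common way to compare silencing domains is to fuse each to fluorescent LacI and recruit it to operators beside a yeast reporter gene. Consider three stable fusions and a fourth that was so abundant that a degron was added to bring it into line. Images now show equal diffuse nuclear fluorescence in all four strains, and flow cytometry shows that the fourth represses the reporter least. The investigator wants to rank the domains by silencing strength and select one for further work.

Only the fourth fusion reached its concentration through rapid destruction. Equal free concentrations need not recruit equal amounts, because degrading a bound molecule vacates its operator. With association, dissociation and degradation rate constants kon, koff and kdeg, the apparent dissociation constant is (koff + kdeg)/kon. A slowly dissociating protein such as LacI can lose roughly tenfold or more in occupancy, so a good silencer may look weak.

First remake the fourth fusion without its degron, using a weaker promoter. Then establish occupancy separately for each fusion.

1. Image a range of expression levels under fixed settings, correcting for autofluorescence with unlabelled cells.
2. Integrate each background-subtracted spot and a surrounding nuclear ring.
3. Plot spot against ring intensity and locate the plateau. Check that it scales with operator number.
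4. Estimate occupancy as spot intensity divided by plateau intensity.
5. Rank repression at matched occupancy, preferably at the lowest expression near saturation.

A correction calculated from half-life is unreliable. The evidence comes from a single degron, which may also interfere with binding directly, so the difference must be measured.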